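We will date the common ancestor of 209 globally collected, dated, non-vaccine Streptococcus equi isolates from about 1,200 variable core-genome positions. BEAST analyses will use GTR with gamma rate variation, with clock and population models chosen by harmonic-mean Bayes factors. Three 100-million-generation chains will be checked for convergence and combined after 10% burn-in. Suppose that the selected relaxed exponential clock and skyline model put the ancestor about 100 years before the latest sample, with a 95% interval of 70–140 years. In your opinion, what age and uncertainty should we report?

Let's start with where the age comes from. We estimate a rate from differences in sampling dates and extrapolate back to the root. BEAST will return a date even when that signal is poor, and converged chains do not rule this out. For our answer to be mostly prior, the sampling window would have to capture very little change. With 1,200 variable positions in a largely clonal organism, and vaccine isolates excluded, sampling over decades should be informative. We can confirm that by shuffling dates among clades and checking that the real rate stands apart.

Next, we are feeding in only variable sites. Without constant-site counts, the rate per site is hugely inflated relative to the genome. But branch lengths and rate scale together, while the tip dates set the timescale, so the age should move much less. We should supply those counts, particularly before quoting a rate.

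Finally, harmonic-mean Bayes factors are unstable and tend to favour complex models, so our winner may not be the best model. That matters if plausible alternatives move the root by several decades. A flexible clock and skyline are reasonable for an organism alternating between acute infection and carriage, but their interval excludes uncertainty about model choice. We should show the other models' ages alongside, and use stepping-stone sampling if they disagree.

So we report about 100 years before the latest sample, with a 95% credible interval of 70–140 years, explicitly conditional on the relaxed exponential clock and skyline model. This dates the common ancestor of the sampled isolates, and S. equi itself may be much older.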